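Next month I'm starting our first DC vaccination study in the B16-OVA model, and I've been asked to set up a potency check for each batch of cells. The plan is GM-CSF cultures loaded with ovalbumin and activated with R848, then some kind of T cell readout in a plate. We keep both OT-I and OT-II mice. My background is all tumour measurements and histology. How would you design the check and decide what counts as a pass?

I'd make OT-I proliferation across a DC titration your main readout, compared with a frozen reference batch. Run OT-II alongside during setup, and keep it if CD4 help matters to your study.

1. Load DCs overnight with about 100 µg/ml low-endotoxin ovalbumin and activate with 1 µg/ml R848. Sample the final preparation and wash three times to prevent carryover.
2. Plate 50,000 purified, CellTrace Violet-labelled OT-I CD8 cells per round-bottom well with 5,000, 1,500 or 500 DCs, in triplicate. More DCs can suppress proliferation. Use complete RPMI with 50 µM mercaptoethanol.
3. Include T cells alone, activated DCs without antigen, and DCs pulsed with 1 nM OVA 257-264 peptide. If only peptide works, increase ovalbumin loading, as cross-presentation is inefficient. If peptide and reference both fail, suspect the T cells and repeat.
4. At 72 hours, measure division and live T cell counts by flow cytometry. An interferon gamma ELISA is simpler if flow access is limited.

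Reasonable provisional criteria are at least 50% of T cells in divided peaks at the top DC dose, under 10% without antigen, and expansion at least half that of the reference. Run three pilot batches, freeze reference aliquots, and fix your limits before starting.

Results arrive after fresh DCs are injected, so release batches on the day on viability above 80%, increased CD86 over unstimulated cells and no visible contamination. Decide beforehand how you'll handle mice whose batch later fails.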